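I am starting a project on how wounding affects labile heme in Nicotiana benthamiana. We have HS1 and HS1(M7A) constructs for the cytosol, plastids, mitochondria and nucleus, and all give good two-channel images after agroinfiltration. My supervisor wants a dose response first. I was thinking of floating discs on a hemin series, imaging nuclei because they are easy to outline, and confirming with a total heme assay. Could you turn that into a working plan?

A sensor dose response exists only if the treatment changes heme inside the cell. Hemin applied to discs without surfactant can fail to move even the cytosolic ratio, most likely because uptake is poor. Build your series around the plant's own heme production.

1. Start with the cytosolic, plastid and mitochondrial constructs. Nuclei are convenient, but they scarcely react to either treatment below.
2. Cut discs from equally aged leaves on several plants. Younger leaves show more labile heme, particularly in plastids.
3. Push heme up with its precursor, 5-aminolevulinic acid (ALA). Use 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, and keep the discs dark for about 24 hours.
4. Pull heme down in other discs with gabaculine, which blocks ALA formation. Use 0, 125, 250 and 500 µM for 24 hours, extending the range if necessary.
5. Sum each channel within a region, divide EGFP by mKATE2, and compare with the mock for that variant and compartment. Because heme quenches EGFP, the ALA curve should descend and the gabaculine curve should climb.
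6. Accept constructs that show both trends and whose untreated ratios are unrelated to expression level. Take the clearer variant forward, which may well be HS1.
7. Include hemin and its vehicle beside the ALA series. The evidence is limited and other groups' results are mixed, so see what your plants do. A response to ALA alone suggests failed delivery. Surfactants are an untested fix, and any new formulation must shift the cytosolic ratio against its own vehicle before you interpret organelles.

Do not make the total heme assay your confirmation. Totals can stay almost level while the labile pool changes, and extracts include both Agrobacterium heme and hemin stuck to the surface. Report your wounding results as relative shifts, since these curves do not supply concentrations.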